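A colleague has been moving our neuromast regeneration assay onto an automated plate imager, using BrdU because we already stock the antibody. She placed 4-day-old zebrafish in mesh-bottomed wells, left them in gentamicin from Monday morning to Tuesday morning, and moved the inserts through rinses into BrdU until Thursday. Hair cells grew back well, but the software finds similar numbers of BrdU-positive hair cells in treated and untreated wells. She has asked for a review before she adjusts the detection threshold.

The first thing to change is the day the BrdU goes in. Like EdU, it marks only DNA made while it is present. Precursors respond when hair cells begin dying, with a peak roughly 12 to 21 hours after acute injury. On her schedule, that is probably Monday night. Cells that had completed replication by Tuesday's rinse would produce unlabeled hair cells, which no threshold can recover. Untreated fish meanwhile gain labeled cells as they grow, so a severalfold difference can vanish.

I recommend running the next plate as follows.

1. On Monday, combine 200 µM gentamicin with the label for the full 24 hours. She can use her established BrdU concentration or 500 µM EdU. Control wells receive label alone.
2. On Tuesday, rinse out both compounds and fix several larvae per condition to establish how many hair cells remain.
3. Hold the rest in plain medium until Thursday, 48 hours later. Precursors labeled on Monday will pass the label to their daughters.
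4. Fix and stain for the label, nuclei and otoferlin. Acquire stacks through the same neuromasts in every fish, verify some automated counts by eye, and average double-positive cells per larva.
5. Subtract each condition's Tuesday mean from its Thursday hair cell totals to measure regrowth without relying on the label.

The assay is ready for use once treated wild types clearly exceed untreated ones in labeling. Until then, her plate should not be read as evidence that hair cells returned without division.

My diagnosis is an inference from known kinetics, with only slight, qualitative evidence behind it, and it does not imply that division ends on Tuesday. The plate format makes it easy to check. She can assign rows to labeling during exposure, after rinsing and throughout, each with its own untreated wells, and analyze them all at one threshold.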